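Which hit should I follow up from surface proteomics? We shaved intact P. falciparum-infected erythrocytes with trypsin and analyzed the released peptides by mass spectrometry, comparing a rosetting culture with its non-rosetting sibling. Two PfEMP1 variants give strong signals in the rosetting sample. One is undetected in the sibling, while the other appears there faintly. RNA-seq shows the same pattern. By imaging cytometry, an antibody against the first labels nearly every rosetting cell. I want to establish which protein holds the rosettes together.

Best answer: Follow up both at once. Proteomics and imaging show what is on the surface, but they cannot tell you what binds. If a cell displays two variants, the inactive one accompanies the adhesin into every rosette. That passenger can be unique to your rosetting sample, while the true adhesin also occurs at a low level in the sibling.

Express NTS-DBLα from each variant, with each adjacent CIDR as a separate comparator. Incubate uninfected erythrocytes with each protein at 100 µg/ml for an hour on ice, and measure binding by flow cytometry. Include known rosetting and non-rosetting NTS-DBLα controls. Raise IgG against both candidates, stain both cultures, and test rosette disruption at 0.1–100 µg/ml for an hour at 37°C alongside IgG against an irrelevant variant.

Choose the variant for which staining, binding and disruption agree. One that stains but fails both functional assays is probably a passenger. Co-display has been suggested in very few cultured lines, so check it on your imaging cytometer with two colors, using cross-adsorbed antibodies to address cross-reactivity.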